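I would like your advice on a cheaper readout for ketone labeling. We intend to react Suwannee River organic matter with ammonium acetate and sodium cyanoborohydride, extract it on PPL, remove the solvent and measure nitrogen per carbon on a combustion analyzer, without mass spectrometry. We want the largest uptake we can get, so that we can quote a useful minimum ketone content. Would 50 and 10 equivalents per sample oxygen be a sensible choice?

Dropping the mass spectrometer does not make that excess safe. In this material, extracted nitrogen also falls when both reagents are raised that far, though less than the spectral signal does. Nobody knows whether formation or recovery suffers, but the low value would look like insufficient reagent.

Start at 10/2. To check your setup once, run 48-hour duplicates at 0/0, 2/0.4, 10/2 and 50/10, plus a 10/2 pair raised to 50/10 just before workup. Record the extraction pH and compare nitrogen per carbon. Adopt the lowest dose that gives the maximum.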